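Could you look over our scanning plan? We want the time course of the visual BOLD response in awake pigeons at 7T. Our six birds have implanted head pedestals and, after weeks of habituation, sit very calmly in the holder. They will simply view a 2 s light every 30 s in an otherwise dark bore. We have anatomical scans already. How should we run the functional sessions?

Calm pigeons in the dark close their eyes and doze. That should weaken your average, by an uncertain amount, and discarding sleepy trials may leave too few. Give them a reason to stay awake.

With ethical approval, withhold water overnight, restoring it after scanning. Leave the lower jaw free, and during every light pump about 0.2 ml into a cup at the beak tip, emptying it after 1 s. Require no response. With the pedestal clamped, drinking barely moves the head. Log it with a piezoelectric jaw sensor, subtracting a nearby reference sensor, and check for sleep or satiety if it stops.

Collect five runs of 30 trials with single-shot fast spin-echo imaging (TR 2 s, effective TE about 42 ms). Saturate the eyes and mask them before motion correction. Locate the entopallium with run one, then detrend and average the rest as percent change from the 2 s before each light. Expect a peak of roughly 1% near 5 s.

Report this as a response to light plus water. Isolating vision requires light-only and water-only probes with eye monitoring.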